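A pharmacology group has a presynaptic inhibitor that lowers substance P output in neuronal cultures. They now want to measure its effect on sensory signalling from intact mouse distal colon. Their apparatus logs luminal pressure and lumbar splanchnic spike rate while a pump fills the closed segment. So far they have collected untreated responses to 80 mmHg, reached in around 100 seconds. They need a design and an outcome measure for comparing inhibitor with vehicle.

Begin with where the spikes come from. Stretch activates endings directly, and any substance P released can add firing through NK1 receptors. As a working approximation:

Firing = resting activity + direct response + peptide contribution.

A selective release inhibitor removes only the last term. During a 100-second ramp that term is undetectable, probably because little peptide is released, so even complete inhibition can resemble vehicle. With sustained distension to high pressure, it grows to roughly a third of the evoked response. The design follows from this.

1. Contractions also drive firing, so suppress them with 10 µM atropine and 10 µM nifedipine.
2. Release probably needs time, so set the pump to 1 mL/h. Filling time depends on compliance, so time pilot ramps to 120 mmHg, adjust towards ten minutes, and fix the rate.
3. Nerves differ in spike yield, so each needs a reference that releases little peptide. Run two 0-40 mmHg ramps, confirm that they agree, and call the second one's peak increase R.
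4. Pretreat separate preparations with inhibitor or vehicle, and maintain treatment.
5. Recruit the peptide term with one 0-120 mmHg ramp at the same rate. This is the essential change.
6. At each pressure, compute 100 × (firing − resting firing) / R. Values well above 100% are expected.
7. Compare the curves and their areas. Fractional inhibition is 1 − (mean treated area / mean vehicle area).
8. Include a 10 µM aprepitant group. If NK1 blockade does nothing, peptide recruitment is unproven and a null result cannot be interpreted.
9. Verify unchanged compliance, and test brief ramps separately. Inhibition of both ramp types points towards transduction or excitability.

This reasoning rests on limited pharmacological evidence, which makes step 8 necessary. Duration has not been separated from rate or pressure as the cause, and 120 mmHg exceeds the physiological range.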